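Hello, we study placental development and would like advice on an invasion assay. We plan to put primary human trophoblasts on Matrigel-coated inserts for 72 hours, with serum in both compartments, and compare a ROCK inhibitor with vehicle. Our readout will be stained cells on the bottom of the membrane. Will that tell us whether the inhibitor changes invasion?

It will if the invading cells stay attached. In long assays with serum on both sides, human carcinoma cells fall off uncoated membranes after crossing, and weakened anchoring increases this, sometimes without altering the underside count. For trophoblasts on Matrigel, the question is open.

At 72 hours, search inhibitor and vehicle lower wells microscopically for settled or floating cells. Keep your readout if both are nearly empty. Otherwise, drain the wells, fix with 70% ethanol, wash twice with PBS, count eight random floor fields at 100×, and report these alongside the undersides.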